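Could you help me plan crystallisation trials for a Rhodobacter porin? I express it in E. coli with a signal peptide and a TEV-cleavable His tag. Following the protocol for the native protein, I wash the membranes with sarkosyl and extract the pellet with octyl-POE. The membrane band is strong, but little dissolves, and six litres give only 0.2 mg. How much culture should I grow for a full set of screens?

Revisit the extraction before scaling up. Sarkosyl can leave a recombinant porin insoluble in detergents that would otherwise extract it, even when the protocol suits its native host.

Split some total membranes, pretreat half with sarkosyl, and extract portions of each overnight at 4 °C with 5% Elugent or 1% SB3-14. Spin at 100,000 × g for an hour and blot equivalent amounts of all fractions, including the wash. The evidence for this effect is narrow, so let your blot decide. Test cleavage too, because SB3-14 can inactivate TEV. Then calculate culture volume from the better route's purified yield.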